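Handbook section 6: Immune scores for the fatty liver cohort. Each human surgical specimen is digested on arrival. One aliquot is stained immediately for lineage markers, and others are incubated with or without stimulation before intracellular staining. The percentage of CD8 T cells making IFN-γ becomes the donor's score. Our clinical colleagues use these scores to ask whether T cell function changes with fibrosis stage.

1. Keep CD14 on its own detector and dump only CD19. Strong cytokine producers among liver CD8 cells can carry CD14, probably of myeloid origin. Dumping it removes anything from very few to almost half, which could create or conceal a fibrosis trend.
2. Block Fc receptors, then gate lymphocyte scatter, strict singlets, live, CD45-positive, dump-negative, CD3-positive and CD8-positive cells. This already excludes monocytes.
3. Measure the CD14-positive fraction, f, in the fresh aliquot against an isotype control, because culture can inflate it. Compare size, CD45 and T-cell receptor staining between subsets to detect doublets.
4. Submit the total response, fp + (1 − f)q, where p and q are the responding proportions with and without CD14. A dump reports only q, falling short by f(p − q).
5. Supply both subsets and unstimulated values, because background subtraction hides constitutive production.
6. Review f across our donors, logging age, digestion and any freezing. Other laboratories' estimates conflict, so the effect here could be small.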